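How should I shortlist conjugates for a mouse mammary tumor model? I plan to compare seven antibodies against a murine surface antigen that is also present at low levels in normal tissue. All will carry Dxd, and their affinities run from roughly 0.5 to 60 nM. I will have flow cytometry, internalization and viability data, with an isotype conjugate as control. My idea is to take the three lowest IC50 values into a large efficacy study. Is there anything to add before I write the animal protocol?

Add a pilot that tests whether IC50 is a safe way to eliminate candidates. In liver cancer xenografts, an anti-GPC3 pyrrolobenzodiazepine conjugate of moderate affinity controls tumors at low doses better than tighter ones, despite looking like isotype in culture. With Dxd, its edge over a much tighter biparatopic antibody is modest and confined to low doses. You have another target, and your animals express it themselves, so treat a reversal as something that might happen.

From your cell data, select the best killer and one moderate binder that shows specific binding and uptake but fails to outkill isotype. The weakest antibody is not automatically the right one, as efficacy does not line up neatly with affinity.

Run those two and the isotype conjugate in a single tumor model, with equal drug loading and equimolar doses. Use a fully active dose and about one third of it, finding those levels for Dxd in your own model. Above all, you need a dose at which the best killer only partly controls growth, so go lower if both suppress everything.

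Keep measuring for six to seven weeks, within humane endpoints, since tumors can take a month to come back. If you want exposure data, sample blood for at least three weeks, because the first may show no difference. Evaluate toxicity separately, especially given the antigen in normal tissue.

Then let the pilot set the large study. If the moderate binder beats isotype and matches or outlasts the best killer at that partly effective dose, remove the IC50 cutoff. I would next try admitting clones on specific binding and uptake, without ranking on either, and pick among them on sustained low-dose control and tolerability. If the best killer wins in mice too and is tolerated, keep it as your lead and go ahead.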